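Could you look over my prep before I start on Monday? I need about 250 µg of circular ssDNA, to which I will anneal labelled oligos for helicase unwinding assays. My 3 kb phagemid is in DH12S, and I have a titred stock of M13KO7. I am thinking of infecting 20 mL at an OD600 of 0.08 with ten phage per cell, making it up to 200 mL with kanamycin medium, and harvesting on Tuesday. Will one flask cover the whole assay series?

One flask can give over 300 µg, but I would change your schedule. Making up the volume after infection can leave you with no detectable ssDNA, even at ten phage per cell. Infecting at 0.08 also gives several-fold less than infecting near 0.6, despite the night of growth.

Plan to grow the entire 200 mL to about 0.6. Add 3 × 10¹¹ plaque-forming units, or about three per cell, which infects nearly all of them; a surplus will not improve the yield. Then add kanamycin at your normal time and shake overnight with no fresh medium.

These effects have not been consistent from one lab to another, so use Monday to try them with your construct. Infect two 20 mL cultures at 0.1 and two at 0.6, all at three phage per cell. Two hours in, dilute a sample of each dense culture tenfold. On Tuesday, precipitate equal volumes of supernatant, treat with proteinase K, and run a gel. Stay with your schedule if the bands are equal, and otherwise use the best condition for Wednesday's 200 mL flask.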